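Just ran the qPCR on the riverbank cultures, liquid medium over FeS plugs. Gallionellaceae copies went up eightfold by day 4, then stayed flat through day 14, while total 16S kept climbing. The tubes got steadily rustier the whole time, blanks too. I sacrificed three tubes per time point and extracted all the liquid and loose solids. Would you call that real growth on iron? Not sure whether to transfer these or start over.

Yes, I'd call that real growth, very probably on iron, and I'd transfer them. Eightfold is about three doublings, well beyond normal qPCR scatter if your triplicates agree. Because you extracted all the liquid and loose solids, it is unlikely to reflect cells simply gathering where you sampled. The rust adds no evidence, as your blanks show.

The plateau most likely means that conditions stopped suiting them around day 4, while other bacteria carried on using trace organics. They may have sunk with their oxides onto the FeS, where oxygen is nearly zero, or the iron or oxygen supply may have shifted. Accumulating iron oxides can also bind DNA and hide later growth, though the rising total 16S argues against that being the whole story. To check, spike a known number of cells into early and late samples before extraction and compare recovery.

Transfer now into fresh tubes at 1:10 and 1:100, taking flocs and wall growth, and keep the parents in the fridge. The first passage may lag because the cells are old. After that, transfer every three to four days, since waiting past the plateau only enriches the competitors. Once growth is reliable, run a dilution series to thin those out.

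If the rust is collecting on the plug, also try some tubes with the FeS set at a 45° slant on a plain 0.5% agarose base, leaving a bare shelf where settled cells still get oxygen. Keep air in the headspace. This may not suit your population, but if copies keep rising past day 4 only in those tubes, switch to them and transfer later, from the shelf.

To show that growth depends on iron, inoculate triplicates over plugs with and without FeS, and sample on days 0, 2, 4 and 7. A rise that repeats over three passages, only with FeS, would be convincing. A set with ferrous carbonate or small daily doses of ferrous chloride would also rule out growth on sulfur, which some Gallionellaceae can use.

Watch the arithmetic as you go, because an eightfold gain doesn't quite replace a 1:10 dilution. If they return to the same plateau each time, carry on. If the peak slips, use 1:5 and try fresher FeS or renewing the headspace. I'd only start over if two successive transfers show no increase.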